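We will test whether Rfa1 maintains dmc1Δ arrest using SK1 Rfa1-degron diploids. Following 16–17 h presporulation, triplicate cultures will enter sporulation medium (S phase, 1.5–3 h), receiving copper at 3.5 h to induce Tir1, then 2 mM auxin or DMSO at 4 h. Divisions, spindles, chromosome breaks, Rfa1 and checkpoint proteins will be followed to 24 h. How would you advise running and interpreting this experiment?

I start with what division reports: Ndt80 has become active and cells have left prophase. That could happen because Rfa1 loss silences the checkpoint, or because the breaks that trigger it are gone. Repair seems an unlikely explanation, since Dmc1 is absent and efficient Rad51-mediated repair also needs RPA. Many breaks will already have formed by 4 h, and the planned break assay checks this directly. I would watch for restored intact chromosomes, though, because break bands can also fade through degradation or further resection.

Could a replication defect hide release? Cells still in S phase would be damaged by losing RPA, but auxin arrives an hour after bulk replication ends, and depletion takes additional time. A large fraction would have to be running late to change the answer. I expect only a minority, and a DNA-content sample at 4 h would confirm that.

I also wonder whether fragmented nuclei in sick cells could be scored as divisions, especially by 24 h. Deterioration would not produce an orderly rise in Cdc5 followed by bipolar spindles, so the planned readouts separate these possibilities. If Rfa1 were unnecessary for maintaining arrest, I would see it disappear while Hop1 stayed phosphorylated, Cdc5 stayed low and spindle poles remained together.

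I would run the experiment as planned, splitting each culture at 4 h and sampling hourly to about 10 or 12 h, with a final 24 h point. The DMSO half should remain arrested, showing that the tag and Tir1 induction leave the checkpoint intact. With auxin, I expect Rfa1 to fall within roughly one to two hours, followed by declining Hop1 and Mek1 signalling, rising Cdc5, spindles and ragged divisions. That sequence, with breaks still unrepaired, would show that Rfa1 maintains the arrest, and viable spores should not be expected. Continued arrest would argue against that role only if depletion were thorough.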